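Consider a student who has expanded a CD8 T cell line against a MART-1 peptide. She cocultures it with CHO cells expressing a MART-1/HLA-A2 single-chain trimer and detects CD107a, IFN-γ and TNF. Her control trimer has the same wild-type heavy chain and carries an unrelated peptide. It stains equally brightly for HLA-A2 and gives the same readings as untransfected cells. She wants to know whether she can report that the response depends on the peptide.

T cells can respond even to a partly impaired ligand. That matters when a control keeps the cognate peptide and relies on a borrowed mutation such as K66A, which can leave recognition and lower expression despite the tether. There, you would try V152E and validate it for your receptor. But her control carries an unrelated peptide on an unchanged heavy chain, so there is no weakened cognate ligand to worry about. She should compare her density-matched targets as usual and report that the response is peptide-dependent.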